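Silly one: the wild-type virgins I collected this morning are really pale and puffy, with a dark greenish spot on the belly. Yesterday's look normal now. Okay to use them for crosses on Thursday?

Yes, they'll be fine for Thursday. That's exactly how newly eclosed flies look. They're pale and puffy because the cuticle hasn't yet hardened and darkened, and the greenish spot is meconium, waste left in the gut from pupal life, which they soon pass. It's also the best visible sign that you caught them young enough to be virgins.

Keep them away from males on fresh food, about 10 to 20 per vial. On Thursday, check the holding vials for larvae. Eggs are normal, since virgins lay unfertilized ones, but larvae mean that at least one female has mated, so skip that vial. About five females and three to five males with a little yeast will get each cross going.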